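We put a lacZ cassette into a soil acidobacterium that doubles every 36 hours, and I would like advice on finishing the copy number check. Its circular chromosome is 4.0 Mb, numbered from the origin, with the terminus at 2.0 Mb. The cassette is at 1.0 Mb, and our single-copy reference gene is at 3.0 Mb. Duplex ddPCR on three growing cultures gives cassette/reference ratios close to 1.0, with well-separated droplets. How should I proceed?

Most people would simply take cassette/reference as the copy number, and here that is right. The ratio misleads when replicating cells supply the DNA and one locus lies much nearer the origin than the other, even in very slow growers. Your loci are each 1.0 Mb from the origin, on opposite arms, so they are copied at about the same time and their enrichment cancels.

Keep your reference. Calculate λ = −ln(negative droplets/total droplets) for each channel, divide cassette by reference, and report one copy. Confirm the structure by PCR across the locus as usual.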